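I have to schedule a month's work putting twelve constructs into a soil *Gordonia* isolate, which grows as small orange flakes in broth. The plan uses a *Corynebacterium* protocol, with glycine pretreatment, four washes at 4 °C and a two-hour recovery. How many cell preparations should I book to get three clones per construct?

Any number I give assumes that a sticky organism will stay suspended under another organism's conditions. If its cells aggregate instead, the inner ones will probably be poorly exposed to treatment, and the yield of the original method tells me little.

The flakes show that mine is inclined to stick. In *Nocardia cholesterolicum*, cold washing can worsen clumping and depress transformation, while room-temperature washing does better on both counts. That's thin evidence, and only a suspicion for *Gordonia*, but I could badly underbook.

I'll therefore settle wash temperature before fixing the calendar. I'll wash half of one culture cold and half at room temperature, match densities, and chill them equally before pulsing. If cold is the trouble, the warmer half should look better dispersed and give more transformants. After repeating with a fresh culture, I'll book from the better method's yield, keeping cold washes if the cells disperse and transform well.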